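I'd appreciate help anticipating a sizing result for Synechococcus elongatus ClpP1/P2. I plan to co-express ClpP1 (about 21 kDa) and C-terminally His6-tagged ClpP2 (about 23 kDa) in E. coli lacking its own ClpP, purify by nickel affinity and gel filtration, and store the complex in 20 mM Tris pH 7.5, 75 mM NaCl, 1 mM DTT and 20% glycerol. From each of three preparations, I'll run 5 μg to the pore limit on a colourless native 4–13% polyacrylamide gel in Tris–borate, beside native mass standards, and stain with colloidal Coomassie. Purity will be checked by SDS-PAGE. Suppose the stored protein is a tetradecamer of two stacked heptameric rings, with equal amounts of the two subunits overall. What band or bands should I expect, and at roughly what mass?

Seven copies of each subunit add up to about 308 kDa, but seeing that band requires the two rings to stay together throughout electrophoresis. That is the step I would question. ClpP subunits make extensive contacts within each ring, whereas stacking depends on a more labile interface involving the handle regions and salt bridges. In several ClpPs, stacking is sensitive to salt, glycerol and binding partners.

Your complex is stored in 20% glycerol and 75 mM NaCl, and it leaves both behind on entering the gel. Reaching the pore limit then takes many hours in alkaline, low-ionic-strength Tris–borate. Even a dissociation half-life of a few hours would convert most of it to single rings, which migrate away from the remaining tetradecamer. Omitting Coomassie during the run is gentler, but does not prevent this. The actual stability needs measuring, though I think separation is likely.

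Different ring compositions are unlikely to give clearly separate sizes. Four ClpP1 plus three ClpP2 would be about 153 kDa, and the reverse about 155 kDa, too close to resolve by mass on this gel. Even pure rings would be only 147 and 161 kDa.

I would expect one main band, possibly broad or a close doublet, at roughly 150 kDa, with little or none near 300 kDa. SDS-PAGE should still show both subunits in similar amounts. That result would not mean that your stored protein is a heptamer. Establish its mass by gel filtration with multi-angle light scattering in storage buffer, or lightly cross-link it in an equivalent HEPES buffer before electrophoresis, which should preserve a band near 310 kDa.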